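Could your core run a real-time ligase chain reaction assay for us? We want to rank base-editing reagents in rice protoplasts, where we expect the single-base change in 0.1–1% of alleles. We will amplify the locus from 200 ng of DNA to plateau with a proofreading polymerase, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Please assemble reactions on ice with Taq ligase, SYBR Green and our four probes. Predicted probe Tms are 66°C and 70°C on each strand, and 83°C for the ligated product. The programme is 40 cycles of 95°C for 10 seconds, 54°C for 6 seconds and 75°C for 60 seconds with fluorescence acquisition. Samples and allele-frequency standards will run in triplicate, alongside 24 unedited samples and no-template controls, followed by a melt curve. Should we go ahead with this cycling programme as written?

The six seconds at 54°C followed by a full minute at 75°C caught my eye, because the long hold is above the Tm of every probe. What is that minute for? The temperature makes sense, since it melts most unused probe pairs while leaving the 83°C product to bind the dye. But short duplexes melt quickly, and acquiring fluorescence does not usually take a minute. For the remaining time, concentrated probes simply sit with template and a ligase that still works when hot.

Being above their Tms makes probe binding brief and infrequent without abolishing it. Some probes could therefore be joined on the unedited allele, or without any template, during every read. Those products would amplify and melt just like the true one. Since unedited alleles outnumber your edits by a hundred to a thousand times, even rare mistakes could lift the background enough to blur your ranking. How much is uncertain, but reducing the exposure costs nothing.

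I would change that step before we start, keeping 75°C and using the shortest hold at which the cycler reads reliably. The rest can stay, with your standards and 24 unedited samples setting the detection and quantification limits under the revised programme.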